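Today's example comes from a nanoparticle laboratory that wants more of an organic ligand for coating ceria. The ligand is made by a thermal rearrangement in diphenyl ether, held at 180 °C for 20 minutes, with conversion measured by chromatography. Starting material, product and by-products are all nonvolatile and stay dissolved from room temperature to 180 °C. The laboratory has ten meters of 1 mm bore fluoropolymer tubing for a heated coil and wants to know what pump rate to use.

Before choosing a reactor, ask what could obstruct it. When a hot organic stream produces solids, as in making ceria itself, pumping it alone can clog a narrow tube. There it helps to feed water alongside and let it boil, since the steam apparently pushes the reaction droplets through. Here, however, everything stays dissolved, even on cooling. There is nothing to deposit, so ordinary single-phase flow is the right choice. Boiling water would only add a separation and spoil our control of the reaction time.

First, calculate the heated volume as πr²L. With a radius of 0.05 cm and a length of 1,000 cm, we have about 7.9 mL.

Second, divide by the time required. Twenty minutes gives a pump rate of about 0.39 mL/min. The calculation is sound because the stream remains liquid, although thermal expansion will shorten the true time somewhat.

Third, assemble the equipment in a fume hood. Check that the tubing and fittings are rated for the temperature, immerse the coil in the bath, and add a short cooling section leading to a vented receiver. Diphenyl ether boils near 260 °C, so we need no added pressure. The pure solvent freezes near room temperature, so keep any used for rinsing slightly warm.

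Fourth, start the feed and let about three reactor volumes pass, which takes an hour. This gives the outlet composition time to settle.

Fifth, collect several timed samples and compare their chromatograms with the batch result. If conversion falls short, slow the pump and sample again.

Finally, calculate the theoretical output as feed concentration times flow rate times product molar mass, and compare it with what you isolate. So our answer is to begin at about 0.39 mL/min with a single feed and tune from there.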